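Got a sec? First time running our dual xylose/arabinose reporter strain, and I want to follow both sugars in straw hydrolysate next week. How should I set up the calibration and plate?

I'd calibrate with mixtures of the two sugars and check the result by spiking the hydrolysate. Assuming this is E. coli, arabinose represses the xylose system and glucose suppresses both, so separate curves in clean medium can mislead you.

Run a calibration plate this week. Try a six by six grid of xylose and arabinose at 0, 0.03, 0.1, 0.3, 1 and 5 mM, in duplicate, then narrow it to the responsive range. Use the spare wells for medium blanks, the nonfluorescent parent, single-colour controls if you have them, and a midrange mixture with increasing glucose.

Grow the starter and assay cultures in M9 with 0.4% glycerol and 0.1% casamino acids, plus any antibiotic. Start exponential cells at OD600 0.05 in 200 µL, in a black, clear-bottomed plate. Shake at 37 °C and read OD and both colours every ten minutes for eight to ten hours. Fix the gains so the brightest well stays on scale, and keep them for next week.

Neutralise and filter the hydrolysate, then test it at 1:30, 1:100, 1:300 and 1:1,000 in triplicate. Straw usually yields several times more xylose than arabinose, so you may need a different dilution for each. At each dilution, include a known xylose spike, a separate arabinose spike and the parent strain, since hydrolysate fluoresces. Repeat a smaller standard grid on that plate.

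Subtract background and compare fluorescence per OD at a matched growth stage, early if the strain consumes the sugars. Use both channels together to estimate concentrations from the grid. Trust results where two dilutions agree and spike recovery is roughly 80 to 120%.

Poor recovery with normal growth suggests glucose, so match its concentration in your standards. Slow growth suggests acetate, furans or phenolics, so dilute further. If neither helps, use HPLC or enzymatic kits, and freeze some aliquots now for that comparison.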